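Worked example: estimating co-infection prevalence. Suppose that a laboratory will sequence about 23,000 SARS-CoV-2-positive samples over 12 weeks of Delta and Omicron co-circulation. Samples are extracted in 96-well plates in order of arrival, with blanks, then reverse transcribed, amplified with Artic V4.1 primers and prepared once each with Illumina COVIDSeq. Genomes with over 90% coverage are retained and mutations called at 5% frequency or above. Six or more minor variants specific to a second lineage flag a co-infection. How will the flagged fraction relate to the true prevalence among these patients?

The readout responds to the proportions of Delta and Omicron molecules in the finished library, regardless of when they met. Random errors and within-host mutation will rarely produce six variants specific to the other lineage. Material from another patient, however, supplies the whole set at once, so the six-variant rule offers no protection against contamination.

If no patient were co-infected, some samples would probably still be flagged. Plating by arrival puts the lineages side by side, and viral loads span a millionfold or more. A neighbour ten thousand times more concentrated needs to contribute only about five parts per million by volume to reach the threshold, and the weaker sample can still achieve 90% coverage. Blanks reveal widespread contamination but miss sporadic transfers into other wells, and a single preparation cannot expose them.

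The size of this error matters because true co-infection requires two overlapping infections and should be rare, roughly a few per thousand positives or fewer. Contamination of just one sample in 500 would produce about 46 false flags, comparable to or exceeding the real cases. In the other direction, co-infections are missed when the minor lineage falls below 5% or amplifies poorly, but there is no reason for these errors to cancel.

The flagged fraction will therefore probably overestimate detectable co-infection, possibly severalfold, and cannot be reported as prevalence. Each flagged specimen should be re-extracted from the original tube and sequenced in a separate run, counting only those that reproduce both lineages at similar proportions. Resequencing the same extract or library would preserve extraction contamination. The confirmed fraction then estimates co-infection above the 5% threshold, and is probably somewhat below the full prevalence.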